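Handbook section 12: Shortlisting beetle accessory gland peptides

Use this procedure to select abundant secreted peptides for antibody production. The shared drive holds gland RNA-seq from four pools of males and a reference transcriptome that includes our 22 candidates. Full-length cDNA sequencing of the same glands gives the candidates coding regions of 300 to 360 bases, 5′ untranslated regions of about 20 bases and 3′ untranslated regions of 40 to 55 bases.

1. Note the transcript structures. TPM can exaggerate a peptide's abundance when a long 3′ untranslated region collects most of the reads, and coding coverage is then the better measure. These transcripts are mostly coding sequence and have no such region.

2. Calculate ordinary whole-transcript TPM, because here it already reflects peptide-coding RNA.

3. Average across the four pools to reduce sampling noise, and shortlist the highest genes.

4. Record the order as a prediction, since translation, processing and stability also affect how much peptide accumulates.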